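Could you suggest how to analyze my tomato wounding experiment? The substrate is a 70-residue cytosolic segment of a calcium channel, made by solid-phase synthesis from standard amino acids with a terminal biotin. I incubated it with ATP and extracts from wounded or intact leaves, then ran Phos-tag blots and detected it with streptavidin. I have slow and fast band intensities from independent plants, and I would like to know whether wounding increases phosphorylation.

A quick comparison of slow-band intensities alone would confuse loading differences with activity, so use the shifted fraction within each lane.

That fraction can itself mislead when a substrate is expressed in E. coli, because the host may phosphorylate it before the assay. Your segment was assembled chemically from standard amino acids and never passed through a cell. It starts without phosphate, so it needs no phosphatase pretreatment or repurification, and you can credit its phosphorylation to the incubation.

1. Calculate slow/(slow + fast) from unsaturated exposures.
2. Compare wounded and intact samples on the same gel, with equal extract protein and incubation times.
3. Check loading and substrate integrity on an ordinary gel. An extract-only lane will reveal any naturally biotinylated plant proteins near your bands.
4. Confirm that phosphatase collapses the slow band in a finished reaction.
5. Report the difference between groups with its uncertainty, using plants as replicates.

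A higher fraction after wounding means greater net phosphorylating activity in those extracts, although it does not identify the enzyme responsible.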